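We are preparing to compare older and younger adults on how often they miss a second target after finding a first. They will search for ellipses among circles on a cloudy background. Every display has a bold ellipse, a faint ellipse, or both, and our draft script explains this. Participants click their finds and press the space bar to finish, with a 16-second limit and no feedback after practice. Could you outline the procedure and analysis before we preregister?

The most consequential change is to your script, which guarantees a target. A participant who has found nothing will keep looking, while one who has found an ellipse feels free to finish. That improves single-target accuracy with little change in finding both. Since single-target accuracy supplies the baseline, the subsequent search miss (SSM) estimate swells, possibly to two or three times its size. Treat that as a loose guide, because the evidence is thin and comes from young adults.

1. Give both groups this wording: "A display may contain zero, one or two ellipses. Click any you see, then press the space bar." Remove guarantees from consent forms and spoken explanations, and make the space bar work before any click. Add some circle-only displays so nobody is misled. Do not count on practice to cancel a wording effect, since a missed lone ellipse looks just like an empty display.

2. Build two single-target copies of every dual-target display, replacing one ellipse or the other with a circle. Put the three versions in different blocks.

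3. Compute each participant's SSM as P(hit bold alone) × P(hit faint alone) − P(hit both on dual-target trials). The product is what independent detection predicts.

4. Pilot in both age groups. Compare total search time on single-target misses and hits, entering timeouts as 16 seconds. Similar times suggest people are willing to stop with nothing. If misses run close to the limit, occur mostly as timeouts, or come with extra false clicks, revisit the script and interface.

5. Publish the exact instructions, with single-target and dual-target accuracy listed separately. If SSM differs by age, identify which component moved. A higher baseline alone does not show worse second-target detection.

Even the revised script sets an expectation, so describe your estimates as applying under that wording.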